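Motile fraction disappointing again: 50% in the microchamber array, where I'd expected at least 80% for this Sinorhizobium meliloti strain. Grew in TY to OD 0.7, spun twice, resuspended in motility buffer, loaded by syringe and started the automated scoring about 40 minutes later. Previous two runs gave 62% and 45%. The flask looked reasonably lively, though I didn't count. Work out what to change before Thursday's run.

My best bet is flagellar damage from spinning and syringing, followed by culture age. For Thursday, I'll harvest at OD 0.2 to 0.4, spin once at about 1,000 g for 8 minutes, resuspend by swirling and load slowly without a needle. I'll also check the buffer, since these flagella need divalent cations: about 0.5 mM calcium chloride, in excess of any EDTA.

Beforehand, I'll count 100 cells from the flask, after washing, just after loading and at 40 minutes. A low flask count implicates growth, while a drop after washing or loading identifies the damaging step. Gradual decline suggests oxygen, starvation or sticking, so I'd load fewer cells, precoat with BSA and score sooner. Checking one video by eye will catch scoring errors. If the chambers are cell-sized, good swimmers may be scored nonmotile during temporary slow spells, so I'd score a few minutes in 5 s windows to see whether they resume.

If washing still hurts, I'll simply dilute the culture into buffer.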